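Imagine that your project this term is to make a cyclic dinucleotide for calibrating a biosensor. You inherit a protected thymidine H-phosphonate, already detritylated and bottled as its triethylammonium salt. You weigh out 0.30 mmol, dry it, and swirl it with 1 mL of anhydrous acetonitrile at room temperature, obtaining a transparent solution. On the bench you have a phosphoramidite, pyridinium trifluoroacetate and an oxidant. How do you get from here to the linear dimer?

You can use the ordinary activated coupling, and I want you to see why. Some triethylammonium H-phosphonates sit in acetonitrile as undissolved powder. Those couple badly, and changing the activator misses the cause. For them, we keep the dichloroacetic acid and pyridine treatment even after the trityl group is gone, because it can get them into solution.

Now work out what is in your flask. You have 0.30 mmol dissolved in about a milliliter, which is 0.3 M. The reaction needs only 0.1 M. There is no solubility problem for that treatment to solve.

So let us go through the procedure. First, keep the solution under dry argon, because water consumes activated amidite. Second, add your normal charge of pyridinium trifluoroacetate. You do need it, since this untreated salt brings no pyridinium dichloroacetate along with it. Third, add 1.3 equivalents of amidite, which is 0.39 mmol, in about 2 mL of dry acetonitrile. That takes you to the working concentration. Stir for ten minutes at room temperature.

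Fourth, take a sample for phosphorus NMR before you oxidize. You are looking in two places. Near 140 ppm, you want the phosphite triester, which tells you that the new linkage has formed. Between about 0 and 6 ppm, you want the surviving H-phosphonate, which you will need to close the ring.

Fifth, add 0.90 mmol of tert-butyl hydroperoxide and leave it for half an hour. Finally, quench and remove the dimer's trityl group in the usual way, and you are ready to cyclize.

Does a transparent solution promise a good yield? It does not, and the evidence on how different salts behave is sparse. Before spending the whole batch, you can check your choice by coupling a little of it beside an acid-treated portion. But nothing in this flask gives you a reason to expect trouble from the direct route.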